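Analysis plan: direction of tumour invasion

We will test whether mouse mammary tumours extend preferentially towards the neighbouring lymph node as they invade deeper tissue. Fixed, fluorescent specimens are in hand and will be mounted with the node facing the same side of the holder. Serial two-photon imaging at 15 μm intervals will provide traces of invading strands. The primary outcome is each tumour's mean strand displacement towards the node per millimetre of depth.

The outcome will be calculated only after correcting plane positions. A smooth stack can conceal cumulative drift of up to a few hundred microns along one axis. With identical mounting, this could imitate directed invasion in every tumour, and replication would not remove it. Tissue-based registration could erase true invasion.

Each block will therefore contain spherical fluorescent agarose beads of about 90 μm, at a few hundred per plane. Their true lateral centres do not change with depth. We will fit centres and uncertainties σ, match nearest neighbours across planes, and require each bead to appear in at least two physical sections.

Offsets d will jointly minimise Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) over beads b and planes i and j, with the first offset set to zero. We will repeat this for y and subtract both offsets from all traces.

Volumes will be accepted only if held-out beads show no systematic lean. Because the expected magnitude derives from one instrument and the cause is unconfirmed, we will report offsets, with uncertainties, against depth and blade direction.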